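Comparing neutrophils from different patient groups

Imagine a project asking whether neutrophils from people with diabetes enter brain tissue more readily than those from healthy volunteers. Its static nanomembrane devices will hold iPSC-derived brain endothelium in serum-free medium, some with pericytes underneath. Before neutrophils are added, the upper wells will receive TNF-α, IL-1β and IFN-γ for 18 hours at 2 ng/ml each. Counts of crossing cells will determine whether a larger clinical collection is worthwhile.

A comparison between donors is meaningful only if their neutrophils have an endothelium to cross. In monocultures of this kind, 10 pg/ml of each cytokine permits ready crossing and already makes some barriers leak. At 25 pg/ml, permeability is roughly tripled and most barriers are disrupted. At 50 to 100 pg/ml, cell loss is noticeable, though its extent has been judged only qualitatively. The proposed dose is twenty times higher than the top of that range, so the project could end up comparing migration through holes. Pericytes offer no dependable margin, as cocultures develop about as much leak.

These responses are established for a single stem cell line. Before using patient blood, therefore, treat devices with 0, 1, 10, 25, 50 and 100 pg/ml each, and with 2 ng/ml, using the project's medium and timing. Always dose the upper well, because stimulation from below reduces transmigration in monocultures.

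Begin the assessment with phase contrast on living layers. Record gaps, and include devices too damaged to assay in the report, since dropping them hides injury.

Next, measure lucifer yellow passage over one hour to catch leak that the microscope misses. Endothelial permeability, Pe, follows from 1/Pe = 1/Ps − 1/Pm, where Ps belongs to the complete system and Pm to a coated, cell-free device. With dual-scale membranes bearing 3-μm pores, fluid runs through the blank too freely, and Ps is reported instead. A Pe no greater than 0.6 × 10⁻³ cm/min serves as tight if unstimulated devices meet it.

Finally, confirm activation by expressing ICAM-1 relative to controls from that experiment. A modest increase is normal at 10 pg/ml. At that dose, expect about two-thirds fewer neutrophils to cross cocultures than monocultures, which is no reason to add cytokine.

Adopt 10 pg/ml each as the starting choice. Reduce it for cell loss or unwanted leak, increase it only if tight layers lack the needed response, and then hold it constant for every donor.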